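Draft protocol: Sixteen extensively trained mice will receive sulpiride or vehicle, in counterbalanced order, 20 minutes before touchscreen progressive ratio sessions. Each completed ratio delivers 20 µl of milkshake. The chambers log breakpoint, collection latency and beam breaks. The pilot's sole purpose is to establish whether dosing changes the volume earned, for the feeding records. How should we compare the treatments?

Comments: The obvious comparison would judge a drug by a much-rehearsed action. Such actions can survive dopamine blockade that reduces spontaneous movement, probably because training protects them. These mice could therefore reach their usual breakpoint, the last ratio completed, while crossing fewer beams.

That would mislead anyone claiming that the drug was inactive or movement normal. Your question, however, is how much milkshake is earned, and the completed ratios fix that exactly. A mouse that wanders less but finishes the same ratios earns the same volume, so the ordinary task record is enough.

1. Count the ratios completed in each session.
2. Multiply by 20 µl.
3. Subtract each mouse's vehicle volume from its sulpiride volume.
4. Report the mean difference with its confidence interval.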